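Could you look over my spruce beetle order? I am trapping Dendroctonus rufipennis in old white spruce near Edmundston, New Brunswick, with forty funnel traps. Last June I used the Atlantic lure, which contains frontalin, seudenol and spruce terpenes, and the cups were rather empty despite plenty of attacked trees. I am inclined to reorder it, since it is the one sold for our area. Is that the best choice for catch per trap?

Trap counts arise from beetles responding to a scent, so a mismatched lure can yield few even in infested stands. Despite its name, the Atlantic lure poorly matches eastern pheromone production. Order MCOL, seudenol and spruce terpenes, without frontalin, which reflects what your beetles emit. Expect roughly four to ten times the catch. Evidence is limited, so check it in ten randomized blocks containing this blend, the same blend plus frontalin, and the Atlantic lure, all with identical terpenes. That also shows whether omitting frontalin itself helps.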